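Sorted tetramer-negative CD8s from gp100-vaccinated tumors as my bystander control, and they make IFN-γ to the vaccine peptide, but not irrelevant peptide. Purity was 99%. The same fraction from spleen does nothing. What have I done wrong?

Probably nothing. Your tetramer-negative fraction most likely contains real gp100-specific cells that didn't stain. Recent antigen contact in the tumor lowers surface TCR and CD8, and triggering cytokine with hours of abundant peptide takes less binding strength than holding a tetramer. That fits the silent spleen fraction and the negative irrelevant peptide. Your 99% purity shows that the cells fell within the gate, but says nothing about their specificity.

I'd consider these explanations in order:

- TCR downregulation is the likeliest. Rest the sorted negatives overnight away from tumor cells, then restain. A newly positive population supports this.
- Low-affinity cells may be escaping detection. Pretreat with 50 nM dasatinib for 30 minutes at 37°C, use a PE or APC tetramer followed by an anti-fluorochrome antibody, and add CD8 last. Dasatinib blocks TCR signaling, so wash it out, rest the cells, and confirm that sorted positives still respond.
- The vaccine and tetramer may cover different specificities. This matters if you used a long peptide, or human gp100 with a mouse gp100 tetramer. Restimulate with the exact tetramer peptide to check.
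- Carryover is plausible only if the response is small. If about 1% or fewer respond, contaminating positives could account for it, but they can't explain 5 or 10%. Use intracellular staining to count responders, and leave a wider gap between sort gates.

The quickest informative experiment is to split one digest between your current stain and the enhanced stain, sort the negatives from each, rest them, and restimulate with fresh presenting cells. If the response shrinks as the tetramer-positive fraction grows, you've found the missing cells.

Your tumor tetramer counts are probably low too, so don't use them as the denominator for a functional fraction. The missed cells may also be impaired despite making IFN-γ. To check, compare their sensitivity to tenfold peptide dilutions, IFN-γ intensity, TNF and CD107a with responders from unsorted spleen.

For a bystander control, I'd use cells of known irrelevant specificity, such as transferred, congenically marked, activated OT-I cells in an OVA-negative tumor. Without a transfer, sorting tetramer-negative, CD39-negative, PD-1-low cells enriches for bystanders, though you should still test them against peptide. Keep your current data and label that fraction "tetramer-negative", since it may also recognize other tumor antigens.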